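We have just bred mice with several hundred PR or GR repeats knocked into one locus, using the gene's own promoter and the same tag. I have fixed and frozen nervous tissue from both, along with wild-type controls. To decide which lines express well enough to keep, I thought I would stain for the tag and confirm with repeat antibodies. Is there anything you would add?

Do not discard a line on staining alone. Long polyPR at endogenous levels can be invisible to both antibodies, even beside bright polyGR, because both depend on epitope being available after fixation.

Base your decision on the frozen samples. Measure RNA by quantitative RT-PCR of shared, knock-in-specific sequence outside the repeat. Then sonicate tissue in RIPA with 2% SDS and run a PR sandwich immunoassay, with wild-type and GR controls. A specific signal establishes expression, although location stays unknown if sections are blank. Few lines have been examined, so still try both stains.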